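A biochemist who sees crisp ribosome peaks in a sucrose gradient naturally assumes that the complexes survived. Yet a loosely attached RNA can drop off during lysis and spinning, and appear never to have been bound.

Likewise, baculovirus carrying protein into mammalian cells can deliver genes almost normally after the concentrated stock is filtered, but little protein, probably because its envelope tears. In both cases, a sturdy component conceals the loss of a delicate one.

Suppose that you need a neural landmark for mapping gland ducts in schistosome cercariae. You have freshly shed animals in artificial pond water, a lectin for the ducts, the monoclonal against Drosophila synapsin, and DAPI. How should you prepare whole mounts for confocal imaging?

The landmark must survive whatever opens the tegument, and such treatments can remove more than the barrier. Nuclei, like the ribosomes and delivered genes, can look fine while synapsin staining goes the way of the RNA and protein cargo. Proteinase K impairs this stain, probably by digesting the epitope, and often abolishes neural tubulin labeling while sparing flame cells. Leave it out, and never answer faint nerves with digestion.

1. Mix the suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water. Fix for 2 hours.
2. Rinse in PBS with 0.3% Triton X-100.
3. Permeabilize in 1% SDS in PBS for 20 minutes at room temperature.
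4. Rinse, block for 2 hours, and apply primary antibody overnight at 4 °C.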